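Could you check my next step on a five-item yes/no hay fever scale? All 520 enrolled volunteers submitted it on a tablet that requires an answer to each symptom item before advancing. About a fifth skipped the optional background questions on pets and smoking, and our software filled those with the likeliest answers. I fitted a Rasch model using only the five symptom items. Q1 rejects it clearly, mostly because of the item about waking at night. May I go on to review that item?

Blaming the filled answers would wrongly dismiss evidence against your scale. Likeliest-answer filling creates false misfit when the filled cells are among the responses being modelled. Those cells follow the other answers too rigidly, and Q1 detects that even after refitting. Your tablet required every symptom answer, everyone submitted, and the background fields never entered the model. The test therefore saw only real responses, and you can read it as usual.

Go ahead with the review. First check that the waking item is coded in the right direction. Then group volunteers by total score and plot the observed and expected proportions answering yes in each group. A flatter observed curve suggests that the item partly measures something else, such as poor sleep from other causes. A steeper one suggests stronger discrimination or overlap with another question, so inspect the wording and residual correlations.

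If the departure is large enough to matter and makes clinical sense, reword or remove the item. Refit after any removal, and confirm the revised scale in fresh volunteers.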